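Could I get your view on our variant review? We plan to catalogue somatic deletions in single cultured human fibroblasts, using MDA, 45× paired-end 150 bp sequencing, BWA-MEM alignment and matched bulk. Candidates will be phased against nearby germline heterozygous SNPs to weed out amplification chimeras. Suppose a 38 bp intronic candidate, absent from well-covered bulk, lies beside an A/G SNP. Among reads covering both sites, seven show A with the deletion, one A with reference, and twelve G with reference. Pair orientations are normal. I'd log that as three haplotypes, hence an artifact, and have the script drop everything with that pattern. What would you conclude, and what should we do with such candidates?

The counts register how BWA-MEM placed twenty reads against a reference that lacks the deletion. Three haplotypes would mean three distinct sequences in the amplified DNA, and calling the deletion an artifact further requires that it is the spurious one. Both steps rest here on a single A read labelled as reference.

The underlying logic is reasonable. At a diploid locus, a true deletion on the A chromosome should appear in all its copies, whereas an error arising during MDA should leave some intact A copies. But has that one read been shown to be intact?

A 150 bp read that crosses a 38 bp deletion near its end may have too little sequence beyond the junction to justify opening a gap. The aligner can clip that end or extend it without a gap, especially where the breakpoints share sequence. A read from a deleted molecule then overlaps the site, carries no deletion in its alignment, and gets counted as reference. Normal pair orientations argue against inverted chimeras but say nothing about this.

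Does the other evidence settle it? The twelve G reads are expected either way. Absence from well-covered bulk argues against a germline variant but fits both a private mutation and an MDA error. Seven deletion reads on A fit a real event, though they could descend from one early amplification error. Even a truly intact A read could be a G molecule with a base error or template switch.

The candidate is therefore unresolved, and the proposed filter risks systematically discarding real deletions, since deeper coverage gives more chances of one misleading read.

Have the script realign the full reads, including clipped bases, to both reference and deletion sequences, counting only those that clearly distinguish them with a confident SNP base. If the odd read supports the deletion or fits both, retain the candidate as consistent with two haplotypes. If it clearly contains intact sequence, leave the candidate out of the high-confidence catalogue, recording a lone conflict as ambiguous and repeated conflicts as a probable artifact.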